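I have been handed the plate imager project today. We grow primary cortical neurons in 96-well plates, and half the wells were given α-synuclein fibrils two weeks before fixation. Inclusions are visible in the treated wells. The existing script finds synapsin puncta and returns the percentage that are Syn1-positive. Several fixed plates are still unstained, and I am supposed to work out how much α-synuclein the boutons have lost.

I should stain sister wells with a C-terminal α-synuclein antibody and compare them with the Syn1 wells. Protein is aggregating in these cultures, and Syn1's site at residues 91–99 adjoins the fibril core. My script cannot distinguish a covered site from missing protein.

Each culture preparation therefore needs treated and untreated wells for both antibodies, all with synapsin, plus separate wells for pSer129. I will find and count boutons using synapsin only, subtract background, and average within each preparation. For each antibody, percent loss is 100 × (1 − treated mean / untreated mean).

Those two values will be my headline. The script's percentage worries me more, since a little extra dimming could tip many boutons into the negative bin. I will fix each cutoff from that antibody's negative control, check that untreated wells score similarly with both, and try other cutoffs.

If both signals drop, I can argue for depletion. If Syn1 drops further, I will note possible masking without calling the boutons empty. I cannot prove masking this way, because affinity might also differ.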